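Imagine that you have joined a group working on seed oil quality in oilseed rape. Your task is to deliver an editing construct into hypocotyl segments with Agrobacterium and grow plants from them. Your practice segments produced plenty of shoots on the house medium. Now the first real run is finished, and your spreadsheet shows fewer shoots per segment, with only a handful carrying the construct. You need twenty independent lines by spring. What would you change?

Most of us would reach for more bacteria. But infection itself suppresses regeneration, so a heavier inoculum may leave you with even fewer shoots.

Think instead about the seedling before you cut it. Chinese cabbage germinated on 50 µM tenoxicam, which damps down plant defences, can yield upwards of a third more shoots after infection. Wait until co-cultivation or shoot induction, and you should expect no gain. Perhaps defences must already be low when the bacteria arrive, although that explanation is unproven.

The evidence is slim and Brassica responses vary, so ask your rape directly. Supply that dose at each of the three stages separately, alongside solvent controls and uninfected segments, ideally with three sets of fifty explants apiece. After about four weeks, work out shoots per explant and positive shoots per explant. Track their origins, because you need independent lines.

Also question the house medium. Infected tissue may want more NAA than your practice segments did. Fix the cytokinin, run an ascending NAA series on inoculated segments, and let those plates choose your recipe.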